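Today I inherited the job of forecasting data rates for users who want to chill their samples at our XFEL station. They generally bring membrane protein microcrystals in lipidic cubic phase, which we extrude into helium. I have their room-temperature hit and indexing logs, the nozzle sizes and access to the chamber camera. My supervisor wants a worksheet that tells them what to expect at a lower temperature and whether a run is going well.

My first thought was to use nozzle bore as the path length, but that misses the main effect. A cubic phase can stiffen on cooling, come out broader and build into lumps when pulses would otherwise break it off. Hits can roughly double. I should expect poorer indexing per hit, because crystals share shots, but more indexed images in total.

First I need each lipid's phase limits. Monoolein risks crystallizing below about 17 °C, while certain isoprenoid lipids remain cubic to around 0 °C. If the matrix crystallizes, my reasoning fails. Otherwise I'll consider flow before blaming damage.

The key measurement is video of the interaction point with X-rays firing, because beam-off footage understates the change. Lumps fluctuate, so I'll average dozens of widths at each temperature and divide cold by warm to obtain r.

For randomly scattered crystals, the warm hit fraction H gives a mean occupancy of λ = −ln(1 − H). I'll predict cold hits with 1 − exp(−rλ), then correct that rough figure with a short test run.

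Next I'll put the observed hit fraction into −(1 − H)ln(1 − H)/H to estimate the single-crystal share. Indexing far below that sends me looking for false hits or damaged crystals.

The worksheet should budget hours and sample from indexed images per recorded image. Single-crystal yield theoretically tops out near 63% hits, and I'll recommend multi-lattice indexing ahead of dilution.

For quality, I'll look for superimposed lattices in unindexed hits and compare merging statistics on equally sized sets. A broad band around 4.6 Å means fluid chains, though not necessarily cubic phase. Sharp wide-angle rings mean ice or crystalline lipid.

The experimental basis is narrow, and the mechanism is partly inferred. I'll measure afresh for other media, vacuum or different pulses, and warn users that synchrotron beams don't blast the stream apart.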